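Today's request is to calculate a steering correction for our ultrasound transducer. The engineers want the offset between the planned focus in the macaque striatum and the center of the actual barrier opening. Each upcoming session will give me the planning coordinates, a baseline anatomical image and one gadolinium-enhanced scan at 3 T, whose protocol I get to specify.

My centroid will only be as good as my outline. MPRAGE could hide the dimmer parts of the opening, and although FLASH would level the background, an enhancing artery could drag the center sideways. I'll request variable-flip-angle 3D turbo spin echo, T1-SPACE, at TR 700 ms and TE about 6.4 ms, because it darkens flowing blood and leaves escaped gadolinium visible. Then I can register, segment and subtract the planned coordinates from the centroid. Experience differs across sites, so I'll check early outlines against gradient echo before anyone adjusts the steering.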